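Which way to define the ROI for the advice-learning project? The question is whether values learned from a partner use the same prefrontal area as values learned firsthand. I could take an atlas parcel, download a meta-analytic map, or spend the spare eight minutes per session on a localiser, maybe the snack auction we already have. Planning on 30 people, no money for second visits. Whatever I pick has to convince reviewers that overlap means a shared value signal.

I'd spend the eight minutes on a localiser, and the snack auction is a reasonable choice. It defines value-sensitive voxels independently in each person, using a different reward. Pilot it on a few people first, since eight minutes gives noisy maps and vmPFC is prone to dropout. Aim for about 60 to 80 trials with a wide spread of bids, with participants hungry and one trial paid out for real.

Preregister a meta-analytic vmPFC mask, such as the one from Bartra and colleagues (2013), and take each person's top 100 or so bid-related voxels within it, so nobody is lost to a threshold. Then test partner-learned and firsthand value separately there. If the pilot maps are unreliable, use the mask alone and put the time into the main task. An atlas parcel is better only for an anatomical claim.

No ROI will make overlap prove a shared signal, because separate populations can occupy the same voxels. For that, train a decoder on firsthand value and test it on partner-learned value, and vice versa, across separate runs. The auction offers a third test of generalisation. Successful transfer supports a common code, although failure with 30 people would be inconclusive.

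That code could also be confidence, which rises with chosen value and may drive vmPFC in both conditions. Collect a rating (50 to 100%) after every choice, before feedback, even if it costs localiser time. Enter confidence and value in one GLM, z-scored within run with orthogonalisation off, and check that both value effects and the transfer survive adjustment. The signals may coexist, and asking for ratings may itself alter them.

Before scanning, simulate your schedules to make sure the two values are decorrelated, and plan to control for response time too, though it can't replace the ratings.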